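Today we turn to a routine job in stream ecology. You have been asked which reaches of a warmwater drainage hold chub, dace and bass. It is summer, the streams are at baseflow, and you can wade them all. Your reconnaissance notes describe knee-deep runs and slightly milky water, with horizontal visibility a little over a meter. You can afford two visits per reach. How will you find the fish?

Most people would grab a small seine, reasoning that a net does not need clear water. Yet seine detection also falls as clarity drops, so you pay that penalty either way. Snorkeling can stay ahead even near one meter of visibility, and for these fishes you can often expect two to three times as many detections. Added depth helps the snorkeler up to about 0.4 meters and does nothing for the net.

So put on a mask. In good daylight, work upstream through 100 to 200 meters at about two meters per minute, covering all wadeable habitat. Record clarity, depth, velocity and temperature on both visits for your occupancy model.

Consider the stakes. With detection probability p, two independent visits miss an occupied reach with probability (1 − p)². Suppose p is 0.6, and you miss 16 percent. Make it 0.25, and you miss 56 percent.

The evidence covers few species, so test others by snorkeling first and seining afterward. Cryptic bottom dwellers may show no advantage, and below one meter of visibility you should use capture gear.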